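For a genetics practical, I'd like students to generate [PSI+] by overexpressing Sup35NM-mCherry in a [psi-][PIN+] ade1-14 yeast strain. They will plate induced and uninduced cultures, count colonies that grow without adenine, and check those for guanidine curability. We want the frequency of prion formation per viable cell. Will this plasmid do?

**Best answer:** A hasty verdict would reject a perfectly suitable plasmid because of its tag. Sup35NM-mCherry misleads when diffuse fluorescence is taken to mean [psi-], since existing [PSI+] usually looks diffuse with it. Microscopic typing therefore calls for Sup35NM-GFP.

Your students will score nonsense suppression, though, and the mCherry fusion induces the prion in [PIN+] cells as the GFP fusion does. Divide curable Ade+ colonies by viable counts on adenine-containing plates, correcting for dilution, and compare induced with uninduced cultures. Use the plasmid you have.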